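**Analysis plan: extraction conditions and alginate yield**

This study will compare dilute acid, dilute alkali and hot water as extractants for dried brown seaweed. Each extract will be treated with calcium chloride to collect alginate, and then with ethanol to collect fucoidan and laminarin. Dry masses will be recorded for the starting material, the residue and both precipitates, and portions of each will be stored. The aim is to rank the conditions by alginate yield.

**Primary outcome.** Conditions will be ranked by alginate calculated from measured sugars. After mild extraction, calcium pellets can be largely non-alginate and richer in fucose than in mannuronic acid. Their weight may inflate yield severalfold, even tenfold or more, and unequal purity could reverse the ranking. Because that magnitude is poorly established, no fixed correction will be applied.

**Measurements.** Biomass, residue and both washed precipitates will be acid-hydrolysed beside a reference alginate. Mannuronic acid, guluronic acid, fucose and glucose will be determined by anion-exchange chromatography. Ash will be measured separately.

**Calculation.** Percentage yield will equal 100 × precipitate mass × 0.907 × (M + G) ÷ dry raw seaweed mass, where M and G are the recovery-corrected mass fractions of the two uronic acids. Alginate in the ethanol precipitate will be reported separately, as calcium can leave some in solution.

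**Checks and naming.** For each sugar, the mass in both precipitates together should not exceed the starting amount minus that in the residue. Fractions will be named by composition, and low fucose alone will not count as proof of purity.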